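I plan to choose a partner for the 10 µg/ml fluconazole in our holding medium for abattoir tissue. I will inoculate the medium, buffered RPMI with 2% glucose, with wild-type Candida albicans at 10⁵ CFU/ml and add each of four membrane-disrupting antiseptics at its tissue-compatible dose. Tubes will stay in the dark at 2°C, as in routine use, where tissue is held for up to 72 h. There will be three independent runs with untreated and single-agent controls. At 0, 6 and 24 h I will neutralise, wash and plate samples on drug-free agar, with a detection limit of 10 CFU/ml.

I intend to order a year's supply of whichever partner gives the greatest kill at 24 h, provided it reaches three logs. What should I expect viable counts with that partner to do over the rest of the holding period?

Three logs from 10⁵ CFU/ml leaves up to 100 CFU/ml, with another 48 hours unobserved. In warm RPMI with this much glucose I would worry about those survivors growing back as the antiseptic was used up, especially since fluconazole only restrains growth. But these tubes stay at 2°C, below the range where C. albicans multiplies appreciably. Even if the antiseptic vanished at 24 h, there should be no real rebound, and resistant survivors could not expand either.

The cold also changes what I am selecting. Fluconazole depletes ergosterol as cells make new membrane, which they will barely be doing. I expect most of the kill to come from the antiseptic, and my single-agent controls will show whether the combination adds anything.

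Could the 24 h count be falsely low? Antiseptic carried onto the agar could keep killing after sampling, but neutralising and washing address that. Cells lost in the wash or killed by cold alone should show in the untreated control. Injured cells might regain some ability to form colonies, though repair will be slow at this temperature. Near a detection limit of 10 CFU/ml, a small apparent rise would more likely reflect a few colonies of counting noise.

Whether killing continues depends on how much antiseptic stays free. Darkness and cold should limit breakdown, but membrane-active compounds can bind to tube walls and dead cells, so the curve may flatten. In routine use they will also meet the tissue, whose fat, protein and membranes could take up far more than the yeast does. A tissue-compatible dose is not necessarily one that stays available with tissue present. That could reduce the initial kill or change the ranking, though it still would not permit growth at 2°C.

I therefore expect counts to stay level or fall further through 72 h, possibly below detection, without assuming sterility. I am confident about the lack of regrowth and less sure of any further decline. I will keep the 24 h selection rule, and confirm once that the winner still reaches three logs with a normal tissue load before placing the order.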